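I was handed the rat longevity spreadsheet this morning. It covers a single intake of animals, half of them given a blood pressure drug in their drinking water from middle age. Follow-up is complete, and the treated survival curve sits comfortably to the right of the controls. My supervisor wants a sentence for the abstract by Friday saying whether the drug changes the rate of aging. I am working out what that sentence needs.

A quick Gompertz fit would have me presenting this intake's quirks as a property of the drug. Slope and baseline compensate, so extra early deaths among treated rats can resemble slower aging. Another intake could reproduce the hazard ratio yet divide the benefit quite differently. Even a tiny P value won't protect me, because my intervals omit variation between cohorts.

I'll report the Cox hazard ratio and curves, and write, "The drug extended survival; the division between slope and baseline awaits replication." I'll classify it only if independent, separately fitted cohorts agree in direction and size.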